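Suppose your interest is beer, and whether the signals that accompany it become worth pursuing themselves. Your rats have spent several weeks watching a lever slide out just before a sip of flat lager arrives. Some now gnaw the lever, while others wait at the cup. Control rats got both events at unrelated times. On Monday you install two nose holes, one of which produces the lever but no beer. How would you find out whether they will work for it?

Keep testing daily through Thursday. With ethanol cues, Monday can look empty because conditioned reinforcement may show only on certain later days, and only in your lever gnawers, the sign-trackers. Follow active minus inactive pokes against controls over all four sessions, and compare gnawers with cup waiters. You might blame curiosity about the holes, but that remains unproven, and a short habituation cannot promise success on Monday. Laboratories differ, so verify the time course yourselves. This delay rests on one laboratory's work, and others using food cues commonly need just one session, with no habituation described.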